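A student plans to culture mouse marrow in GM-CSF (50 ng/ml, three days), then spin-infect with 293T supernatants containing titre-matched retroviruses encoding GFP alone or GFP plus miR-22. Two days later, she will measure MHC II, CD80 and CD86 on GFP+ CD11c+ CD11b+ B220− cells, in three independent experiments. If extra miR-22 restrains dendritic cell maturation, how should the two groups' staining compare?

The main question is whether miR-22 has time to act. As rough estimates, retroviral integration and expression take 12 to 24 hours, leaving 24 to 36 hours for the miRNA to work. A target protein with a half-life of 12 hours would move at least three quarters of the way to its new level in that time, whereas one with a half-life of several days would change little. However, day-three cultures contain many dividing precursors, which are the cells the virus infects, and much of their surface MHC II and CD86 has yet to appear. The miRNA therefore only needs to slow that rise. The short window may limit the difference, but is unlikely to erase it.

The other consideration is whether the controls leave room to see a decrease. There is no deliberate maturation stimulus, so staining might be low, while spinning in 293T supernatant might push it towards a ceiling. Either would have to affect nearly the whole population to hide the effect. Day-five GM-CSF cultures normally contain a mixture of immature and spontaneously maturing cells, with very roughly 10 to 30% of CD11c+ cells in the mature group and MHC II spanning ten- to a hundredfold in intensity. That is adequate range, and the titre-matched GFP control receives the same handling. Gating on GFP also prevents uninfected cells from diluting the comparison.

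If extra miR-22 restrains maturation, she should see lower MHC II, CD80 and CD86 staining in the miR-22 group than in the GFP-only group within her GFP+ CD11c+ CD11b+ B220− gate. This should appear as lower median fluorescence and a smaller fraction of MHC II-high, CD86-high cells. I would expect a partial shift with overlapping distributions, and the three markers need not fall equally.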